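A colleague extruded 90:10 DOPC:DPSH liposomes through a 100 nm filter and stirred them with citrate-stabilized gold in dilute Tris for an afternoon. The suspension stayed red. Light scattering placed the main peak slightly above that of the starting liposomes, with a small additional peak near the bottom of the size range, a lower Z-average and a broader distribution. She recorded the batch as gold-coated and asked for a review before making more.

The data favor a mixture of bare vesicles and loose particles. Free gold accounts for the small peak, the reduced average and the broadening. Fitting such a mixture can nudge the main peak upward without any binding.

The likely cause is the thiol lipid itself. Its phosphate gives the bilayer the same negative charge as the colloid, keeping sulfur and gold apart. She should confirm this by zeta potential and make the next batch positive, using 65:25:10 DOPC:DOTAP:DPSH by mass.

A reasonable first attempt is 100 µL of these liposomes at 3 mg/mL, added to 220 µL of stirring 12 nm colloid at about 1 mM gold atoms. After two hours at room temperature, success should appear as one population, a Z-average some 15–45 nm above bare vesicles, and polydispersity around 0.2 or less. The zeta potential should become less positive, and the background-subtracted plasmon peak should move roughly 10 nm redward. Any claim of covalent attachment also needs a control without DPSH, since DOTAP alone can capture gold.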